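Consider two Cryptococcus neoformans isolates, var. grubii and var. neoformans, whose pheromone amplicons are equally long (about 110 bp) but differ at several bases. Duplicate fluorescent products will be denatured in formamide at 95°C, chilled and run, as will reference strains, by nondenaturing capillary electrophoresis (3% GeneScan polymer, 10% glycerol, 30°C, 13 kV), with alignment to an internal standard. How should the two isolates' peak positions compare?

Equal length would make your products run almost together in a denaturing separation, but you are running single-strand conformation analysis. Heating in formamide separates the strands, chilling limits reannealing, and each strand then folds according to its sequence in the nondenaturing polymer. Mobility depends on that fold. At about 110 bases even one substitution often produces a detectable shift, so it is unlikely that several would all be silent, and glycerol and a 30°C run are reasonable conditions for resolving them.

The main thing I would weigh is whether variation between runs could be as large as that shift. Separate injections differ slightly in field, polymer condition and temperature, which can move raw migration times appreciably. Your internal standard experiences the same conditions as the sample, so alignment removes most of this. The cancellation isn't perfect, because a temperature change can alter the sample's fold differently from the standard's. However, with the capillary held at 30°C and the same polymer throughout, I would roughly expect residual scatter of a few tenths of a percent or less, against conformational shifts of around a percent or more. Drift would need to be several times worse than that to confuse the varieties, and it would show up as disagreement between your duplicates or movement of the references. Those references undergo the same labelling and preparation, so dye effects on mobility are shared too.

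You should see the two isolates give distinct, reproducible aligned peak positions, with duplicates nearly superimposed and each isolate matching the reference of its own variety, provided it shares that reference's amplicon sequence. A strand may give more than one peak if it adopts several stable folds, so compare the whole pattern for the same labelled strand. The direction and exact size of the shift can't be predicted from the number of substitutions, and any apparent size difference reflects conformation.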